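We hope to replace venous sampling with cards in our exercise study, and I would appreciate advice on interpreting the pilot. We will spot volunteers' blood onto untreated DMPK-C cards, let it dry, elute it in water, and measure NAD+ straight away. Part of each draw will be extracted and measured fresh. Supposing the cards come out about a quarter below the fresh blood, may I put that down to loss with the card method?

Your eluates go straight to the instrument, and that settles it. NAD+ readings become inflated when water eluates from these cards spend weeks to months at −20 °C, and yours will never be stored. Untreated cards give incomplete recovery, and a shortfall of around a quarter is what you should expect. Divide each card value by its paired fresh value, then summarise the mean and spread across volunteers. Keep your water elution and immediate analysis, and report the difference as loss with the card method.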